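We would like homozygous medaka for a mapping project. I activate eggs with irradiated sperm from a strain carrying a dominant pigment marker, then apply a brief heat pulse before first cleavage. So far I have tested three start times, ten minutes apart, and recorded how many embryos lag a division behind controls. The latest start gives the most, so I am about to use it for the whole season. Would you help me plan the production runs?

Declaring the latest start the winner could commit you to embryos that double well and then die. Lagging does not measure heat tolerance. In zebrafish, tolerance peaks for only about two minutes, between pronuclear fusion and first prophase, and ten-minute spacing could easily skip such a window. This pattern is not established for medaka, so test the stage and do not borrow the zebrafish time of 18 minutes.

First, fix synchronized, unheated eggs at two-minute intervals up to first cleavage, at a constant temperature. Stain for DNA and α- and γ-tubulin, and identify the end of fusion. Next, give your pulse to sibling groups every two minutes around that stage, alongside your existing three times. Repeat with several clutches.

Retain all regularly cleaving laggards, whichever division they missed, and follow them to normal, swimming fry, recording numbers at each step. Confirm diploidy by chromosome spreads and gynogenesis by absence of the paternal pigment marker. Run production at the start that gives the most healthy gynogenetic fry per egg treated.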